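Subtracting a control removes everything that the control does, including any of the effect you came to measure.

An example comes from research on dissociation, the sense of being cut off from oneself or one's surroundings. Volunteers who gaze into a mirror are compared with others who watch scenery on video. Watching alone in low light also brings on some dissociation, so the mirror's effect is undervalued. Apparent blandness is no proof that a condition is inactive, as users of our tracking service should bear in mind.

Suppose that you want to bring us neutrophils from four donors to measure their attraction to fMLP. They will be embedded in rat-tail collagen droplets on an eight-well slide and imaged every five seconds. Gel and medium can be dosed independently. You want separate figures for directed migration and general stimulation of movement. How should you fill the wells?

Wells with the same fMLP in both compartments look as bland as the scenery, and invite use as the directional zero. However, neutrophils in them can show a small outward drift. Collagen may adsorb some attractant, leaving a weak gradient aligned with your test gradient, though this explanation is untested. Subtracting the drift could remove real attraction. Its size is poorly established, so we cannot offer a fixed correction.

For each donor, fill duplicate wells with fMLP in the medium only, both compartments, neither, and the gel only. Analyse the same time window throughout. For general stimulation, subtract the speed in fMLP-free wells from that in equally dosed wells. For directed migration, subtract fMLP-free outward velocity, which should be near zero, from medium-only outward velocity. Finally, check that cells in the gel-only wells move towards the centre.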